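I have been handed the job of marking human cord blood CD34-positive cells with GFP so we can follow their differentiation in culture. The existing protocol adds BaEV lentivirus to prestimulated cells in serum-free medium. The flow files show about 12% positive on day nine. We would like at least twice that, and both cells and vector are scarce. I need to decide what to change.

Each green cell arises from a particle engaging a receptor, entering and integrating. My percentage therefore reflects the conditions of that encounter as well as the dose. Our medium is watery, around 0.8 centipoise (cP). Thickening may prolong contact, though that explanation is unproven, while simply adding vector would drain our supply.

In primary NK cells, methylcellulose at 3 cP lifts BaEV transduction some five- to eightfold with no obvious toxicity. It does more than commercial enhancers and makes them redundant. Support in blood stem cells is only preliminary, so I cannot assume the same gain.

I will calibrate methylcellulose with a capillary viscometer at 37°C, taking cP as 0.69 × sample time / water time. Then I will divide each donor's cells among plain medium and final mixtures at 1.5, 3 and 6 cP, since excessive thickness should reduce the benefit. Every well gets the same nonsaturating dose and a wash at 24 hours.

I will count live green cells nine days later and check colony formation. If nothing changes, I will verify viscosity and BaEV receptor expression, which the effect appears to require.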